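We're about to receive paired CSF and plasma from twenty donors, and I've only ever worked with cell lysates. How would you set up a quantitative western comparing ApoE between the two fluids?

I'd load by volume, run each donor's pair on the same gel, and read both against a recombinant ApoE curve. Plasma has roughly ten times more ApoE than CSF but around 200 times more total protein, so equal protein loading would mislead, and there is no housekeeping control.

Start with 10 µl of neat CSF and 10 µl of plasma diluted 1:20, each containing a few tens of nanograms of ApoE. Heat in reducing sample buffer at 95°C for five minutes, since ApoE3 and ApoE2 form disulfide-linked complexes. Skip albumin depletion, which can remove ApoE.

Before using donor samples, run twofold dilutions of each pooled fluid beside about 5 to 100 ng of standard to confirm linear, parallel responses. Use a 12% gel, fluorescent detection, an antibody recognising all three isoforms, and a secondary cross-adsorbed against human IgG. Quantify the whole cluster around 34 to 36 kDa.

CSF ApoE is more sialylated, and the monoclonal WUE-4 under-detects sialylated forms, so CSF could read low even with all bands summed. Other antibodies may be unaffected. Test yours by incubating both pools with and without broad-specificity neuraminidase for an hour at 37°C before adding sample buffer. If either signal rises, digest all samples and recheck linearity.

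Run duplicates, with standards and a pooled reference on every gel, and report concentrations and each donor's ratio. If you only need totals, an ELISA validated for both fluids is easier and more precise.

On arrival, make single-use aliquots in low-binding polypropylene and store at minus 80°C. Flag bloody CSF, obtain APOE genotypes if possible, and handle both fluids as potentially infectious.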